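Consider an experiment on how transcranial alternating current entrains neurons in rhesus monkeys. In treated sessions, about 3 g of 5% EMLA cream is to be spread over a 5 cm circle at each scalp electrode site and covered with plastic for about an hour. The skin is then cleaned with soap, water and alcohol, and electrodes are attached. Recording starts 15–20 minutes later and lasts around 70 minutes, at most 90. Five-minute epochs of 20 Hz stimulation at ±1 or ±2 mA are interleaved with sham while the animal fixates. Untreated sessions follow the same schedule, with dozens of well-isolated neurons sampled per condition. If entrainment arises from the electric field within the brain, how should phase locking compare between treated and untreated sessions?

Your comparison rests on EMLA reducing sensation from the scalp while leaving the field in the brain unchanged, so I would first check that the block lasts long enough. If it faded early, returning sensation could drive entrainment and make the conditions look alike. After an hour under occlusion, EMLA generally numbs skin for one to two hours following removal. Your recordings typically end 85–90 minutes after preparation, and at most about 110. The well-perfused scalp may clear it somewhat faster, but hiding a sensory mechanism would require recovery through much of the session. Some fading in the last epochs is the more plausible extent, and comparing early with late epochs would reveal it.

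You might also wonder whether the cream and occlusion change current delivery by hydrating the skin. They can lower contact impedance, but a current-controlled stimulator still delivers ±1 or ±2 mA. Changing the intracranial field appreciably would take a substantial new shunt between the electrodes, which is unlikely with separate treated patches that are washed before attachment.

Finally, topical anaesthesia does not silence every deeper afferent, particularly at 2 mA. Still, if skin input drove the entrainment, substantially weakening that input should reduce it, most clearly at 1 mA. Residual sensation limits how absolutely you can exclude peripheral input, but does not alter the prediction for a direct effect.

If the field within the brain is responsible, you should see about the same phase locking in treated and untreated sessions. Locking at 20 Hz should rise above sham by a similar amount, in a similar proportion of neurons, and generally be stronger at ±2 than at ±1 mA in both conditions. Entrainment driven mainly by skin sensation would instead be markedly reduced or abolished by EMLA.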